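How much of a treatment's effect belongs to the menu? Red light raises the nitric oxide signal of retinal pigment cells in buffer containing pyruvate. Leave out the fuel and the light does nothing detectable, possibly because the response depends on how respiration is supplied.

Mouse pups taken from their mothers and weaned early look stressed and underweight on recovery gel, but nearly normal on wet chow, perhaps because the gel is nutritionally poor. Each time, the food decides what the treatment appears to do.

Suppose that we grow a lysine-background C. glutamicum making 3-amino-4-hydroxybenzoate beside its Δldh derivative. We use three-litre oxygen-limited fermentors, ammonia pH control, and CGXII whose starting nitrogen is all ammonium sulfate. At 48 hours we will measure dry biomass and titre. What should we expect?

Again we impose a change on a restricted diet, so deprivation can masquerade as damage. The deletion is our treatment and the medium our gel. Expect a small mutant crop, easily blamed on redox balance.

The gap at our scale and sampling time needs checking, but growth can be roughly halved, and urea can restore it to about the parent's. Whether nitrogen or CO2 explains this is unproven. So run both strains in replicate, with and without 5 g/L filter-sterilised urea. Shortlist by titre divided by dry biomass, checking titre itself as well. Then compare them in fed-batch with urea, where the apparent weakling can win, though by less than that ratio suggests.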